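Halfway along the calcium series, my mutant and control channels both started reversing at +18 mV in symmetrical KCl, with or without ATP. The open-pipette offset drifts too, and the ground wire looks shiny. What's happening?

Your ground wire has almost certainly lost its silver chloride coating. It should look dull gray or brownish, and bare silver has no stable potential in chloride solution. That explains both the drift and the identical shift in mutant and control, since symmetrical KCl should give reversal at 0 mV.

Clean the wire with fine abrasive paper, rinse it, and leave it in household bleach for 15 to 30 minutes until evenly dark, then rinse well. Do the pipette wire too, or replace the ground with a sintered Ag/AgCl pellet. With the same solution in bath and pipette, the open-pipette offset should now hold within about 1 mV over ten minutes, and a control patch should reverse near zero.

If the problem persists, check these in order:

- The agar bridge, if you use one, may have dried out or trapped a bubble. Replace it, and make sure that no solution touches the wire's solder joint or connector.
- One solution may have the wrong KCl concentration, especially if the shift began with a new bottle. This gives a stable offset but a displaced reversal, so test with the same aliquot on both sides and remake the suspect solution.
- The holder or headstage may be responsible. If a model cell is stable, wash the salt out of the holder and dry it. If the model cell drifts too, have the electronics checked.

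For the data already collected, treat voltages as suspect from the last recording that reversed near zero. You can correct a patch using its own reversal potential if that stayed steady, and its slope conductance will be unaffected. Don't subtract 18 mV from everything, because the error was drifting. Repeat the affected calcium concentrations with one earlier concentration for overlap, since a voltage error halfway through can masquerade as calcium dependence.

From now on, ground through a KCl agar bridge to protect the coating, and note the offset after each patch.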